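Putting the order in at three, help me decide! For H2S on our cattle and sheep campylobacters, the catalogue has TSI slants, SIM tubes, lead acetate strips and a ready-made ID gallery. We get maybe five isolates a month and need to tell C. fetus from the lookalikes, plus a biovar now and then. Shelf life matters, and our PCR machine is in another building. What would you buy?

Buy the lead acetate strips and a small pack of TSI, because they answer different questions.

1. Strips over broth with 0.02% cysteine are sensitive enough for biovars: intermedius is positive and venerealis negative. Read them to day five, as slow intermedius can still be negative at 72 hours. Subspecies fetus is also positive, so you need a 1% glycine test, in which it grows and both venerealis biovars usually don't. Strips keep well if dry and dark.
2. TSI sorts out the main lookalikes. C. fetus leaves it unblackened, whereas C. sputorum and most C. hyointestinalis blacken it. Prepared slants usually last only months and work best fresh, so choose powder if you can autoclave.

Skip SIM, which adds nothing useful here. The gallery is only worthwhile if you often need to name other species, and at five isolates a month it may expire without ever settling a biovar.

Before three, add L-cysteine, glycine and Brucella broth if you don't stock them, and make the cysteine medium fresh in small batches. Check that you also have catalase, hippurate and indoxyl acetate reagents. C. fetus is positive only for catalase, while C. jejuni and C. coli, which matter in sheep, are indoxyl acetate positive.

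Run known positive and negative strains each time, and freeze boiled lysates so that one trip to the PCR building confirms a batch, going sooner for suspected venerealis. Include the L-cysteine transporter PCR to confirm the biovar of strip negative isolates.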